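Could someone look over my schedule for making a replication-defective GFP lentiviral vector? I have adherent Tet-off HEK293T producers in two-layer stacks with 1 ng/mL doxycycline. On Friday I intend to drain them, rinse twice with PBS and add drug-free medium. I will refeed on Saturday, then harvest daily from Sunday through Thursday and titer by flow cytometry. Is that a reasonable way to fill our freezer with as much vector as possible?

You are asking weakly adherent 293T cells to last through five harvests after two PBS rinses. Drop both rinses. They tend to make total yield poorer and less repeatable, probably by loosening the monolayer.

At only 1 ng/mL, medium changes remove enough doxycycline: 2% carryover leaves about 0.02 ng/mL, which Saturday's feed dilutes again. Just drain gently on Friday, immediately ease in warm drug-free medium, and keep your remaining schedule.

How much you gain isn't well established. To find out, compare titer × volume, totaled across harvests, in rinsed and unrinsed stacks.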